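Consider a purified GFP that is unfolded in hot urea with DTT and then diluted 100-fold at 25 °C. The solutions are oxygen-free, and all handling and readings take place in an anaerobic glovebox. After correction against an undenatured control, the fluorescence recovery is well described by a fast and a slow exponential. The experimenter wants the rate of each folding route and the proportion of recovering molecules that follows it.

Before assigning phases, ask whether anything besides folding could create fluorescence during the recording. In aerated buffer, it can. Purified preparations appear to contain some immature protein that refolds and then oxidizes its chromophore, typically adding 10–20% of the recovery. That contribution must be fitted separately and excluded from the folding fractions if its rate matches independently measured maturation.

Here, however, the protein refolds without oxygen. Any molecules still awaiting oxidation stay dark, while mature chromophores survive denaturation and need no oxygen to shine again. The ordinary analysis therefore applies.

Fit F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] to the corrected trace and inspect the residuals as for any kinetic fit. Report k1 and k2 with their uncertainties, and give the proportions as A1/(A1 + A2) and A2/(A1 + A2). By convention, the fast route belongs to molecules with correct proline isomers and the slow route to those that must first isomerize. Both amplitudes count as folding, and no separate maturation measurement is needed.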